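A few dozen cells of a highly lethal bacterium can kill every fly injected. At that dose a mildly weakened mutant may look just like its parent, probably because it still overwhelms the insect. The weakness appears at doses that leave some survivors. Any test that succeeds with capacity to spare is poor at detecting partial damage.

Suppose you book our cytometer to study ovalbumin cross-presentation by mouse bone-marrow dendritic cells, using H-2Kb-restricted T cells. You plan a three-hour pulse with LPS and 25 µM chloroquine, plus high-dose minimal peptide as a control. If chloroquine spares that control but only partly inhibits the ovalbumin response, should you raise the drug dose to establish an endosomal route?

We would first ask how much damage your control could absorb unnoticed. With a strong input, output can remain maximal while the machinery declines. High-dose peptide corresponds to the lethal inoculum, and a cell short of MHC-I to the weakened mutant. That cell might pass the control yet present scarce ovalbumin fragments poorly, and you would blame processing. More drug could enlarge the error.

In human monocyte-derived dendritic cells, limited evidence shows that your chloroquine regimen can lower surface HLA-A2 with peptide responses intact. In mouse cells this is only a suspicion, so test it before escalating. Dilute the peptide until its response matches ovalbumin's, then compare drug with vehicle. Here, however, lowering the dose is not enough: stain H-2Kb directly, matching treatment time and activation state. If it drops, report drug sensitivity without assigning a route, and try proteasome and cathepsin S inhibitors, checking H-2Kb and viability again. Run these separately with and without LPS added alongside antigen, since TLR4 stimulation can make presentation proteasome-dependent in the human cells.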